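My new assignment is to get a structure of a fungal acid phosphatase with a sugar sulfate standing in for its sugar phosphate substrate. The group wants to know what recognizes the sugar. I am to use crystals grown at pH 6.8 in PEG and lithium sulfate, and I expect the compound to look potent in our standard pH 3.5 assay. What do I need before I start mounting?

The assay and the crystals are more than three pH units apart, so potency in one tells me little about the other. I know that inositol hexakissulfate loses around a hundredfold against E. coli AppA on going from glycine at pH 3.0 to acetate at pH 5.5, and this is the likely reason ordinary soaks leave that enzyme empty. Mine is another pair, so I take that as grounds for measuring.

I need IC50 values at pH 3.5 and 6.8, each with and without lithium sulfate, at one substrate concentration and with ionic strength matched between the buffers. I also need both Km values, so that I can use Ki = IC50/(1 + [S]/Km), provided inhibition is competitive.

The salt could mislead me in the map too. A bare tetrahedral peak might just be sulfate, so I must see the sugar in omit density.

Strong inhibition under growth conditions would let me use mother liquor. Failing that, I will soak and cryoprotect at the most inhibitory pH that preserves diffraction, heavily buffered, close to ligand saturation and without any salt the crystals can spare.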